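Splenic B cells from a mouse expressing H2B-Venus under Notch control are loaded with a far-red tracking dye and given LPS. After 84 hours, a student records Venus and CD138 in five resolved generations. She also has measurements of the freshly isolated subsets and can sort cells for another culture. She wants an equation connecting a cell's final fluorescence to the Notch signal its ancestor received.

A cell's fluorescence reflects the protein it inherited, made and retained. Let F0 be founder fluorescence after background subtraction. Equal partitioning through n divisions gives F0/2^n. Allowing a surviving fraction r and a contribution S from new synthesis gives

F = r × F0/2^n + S.

Multiplying F by 2^n reliably recovers F0 only when r = 1 and S = 0. Even then, F0 need not represent past signaling: about half of marginal zone cells are dim yet Hes1-high, and these appear more inclined to differentiate.

Now fix n by gating one generation, and bin by CD138. Expect more Venus-low cells in higher bins. Division count cannot explain this, but smaller F0, r or S could.

To constrain F0, culture bright and dim founders separately and calculate

R = F × 2^n/F0

for each bin, wherever predicted fluorescence exceeds background. R below one suggests additional loss, while R above one suggests synthesis. This control is a proposal, and no loss mechanism is established. Check Hes1 in both founder fractions before translating brightness into signaling.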